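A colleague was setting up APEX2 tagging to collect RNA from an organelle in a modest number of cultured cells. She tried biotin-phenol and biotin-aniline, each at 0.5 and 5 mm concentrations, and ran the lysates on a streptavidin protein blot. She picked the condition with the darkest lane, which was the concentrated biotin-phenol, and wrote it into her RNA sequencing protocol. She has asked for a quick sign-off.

She should choose 5 mM biotin-aniline. Leaving 0.5 mM behind is sensible, since that dose restricts RNA yield, but concentrated biotin-phenol also collects substantially more RNA from outside the compartment. A protein blot cannot reveal this. Concentrated biotin-aniline raises recovery without evident loss of specificity, even with 10 seconds of peroxide, and by itself hardly harms cells. Evidence beyond HEK293T is lacking, so she should assay both biotin-aniline doses by RT-qPCR, accepting the higher if resident RNA recovery increases and its ratio to distant RNA recovery is preserved.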